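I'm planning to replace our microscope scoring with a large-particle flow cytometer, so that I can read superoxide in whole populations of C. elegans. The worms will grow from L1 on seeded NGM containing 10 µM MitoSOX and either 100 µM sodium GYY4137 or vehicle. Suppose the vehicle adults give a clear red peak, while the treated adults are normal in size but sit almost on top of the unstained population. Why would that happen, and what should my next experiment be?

Test the donor against the dye on plates without worms before you interpret that peak. At these concentrations, sodium GYY4137 can quench MitoSOX on the agar itself, so changing from a microscope to a cytometer offers no protection. Probably too little working probe reaches the animals. The chemistry is unknown, and an impurity or concentrated premixing could be responsible. Superoxide may also have fallen, but a disabled probe cannot tell you so.

1. Prepare four kinds of seeded, worm-free plate: vehicle, donor, dye plus vehicle, and dye plus donor. Use your intended mixing order and incubation time.
2. Image them with identical settings. Subtract the vehicle reading from dye plus vehicle, and the donor reading from dye plus donor. If the dye control is too dim to compare, oxidize both dye groups equally.
3. Treat a lower corrected signal with donor as interference, and set aside the cytometer data from shared plates. Even if the signals match, confirm a near-background worm reading by another method.
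4. If there is interference, first try treating worms with donor or vehicle on dye-free plates. Give some vehicle worms a brief exposure to donor just before washing, as a carryover control.
5. Wash every group, stain on donor-free plates with 10 µM MitoSOX, and clear gut dye for 1 hour on seeded, dye-free plates.
6. Run all groups at the same settings, and image the terminal pharyngeal bulb in a sample of each. The carryover control should match the vehicle worms.

Separate staining has not been shown to restore a valid reading. A real effect could fade during staining, and a matching carryover control cannot exclude interference from donor inside the animals. Report lower superoxide only after validating this procedure, or an independent redox sensor, with your donor.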